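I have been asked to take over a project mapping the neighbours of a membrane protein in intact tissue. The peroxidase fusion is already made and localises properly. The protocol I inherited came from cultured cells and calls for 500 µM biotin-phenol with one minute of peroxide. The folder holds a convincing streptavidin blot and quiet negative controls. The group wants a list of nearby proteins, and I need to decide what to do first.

A blot tells me that biotin was attached, but I need to know where. I cannot count on the quoted radius of 20–300 nm in tissue. This recipe can label mostly extracellular matrix several micrometres off, probably because radicals saturate nearby targets and diffuse onward. That also takes enzyme and substrate, so omitting either proves nothing about distance.

My main job is to lower radical production until the biotin matches the bait.

1. I will co-stain bait and biotin and measure their peak separation through the entire tissue depth. I need a bait far from matrix, since one beside it would look right regardless.
2. I will run 500, 50, 40, 20 and 10 µM substrate, holding loading at 30 minutes and the reaction at one minute with 1 mM peroxide. Even 50 µM may be excessive. If the bait looks dim, I will inspect distant structures before adding substrate or permeabilising.
3. As another route, I can quench after 15 seconds.
4. For every cell, I will calculate R = (bait-domain intensity − background) / (matrix intensity − background). I want high R, coincident peaks and signal I can detect every time.
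5. If matrix lights up, I will treat labelled, fixed tissue with 0.05% collagenase for 30 minutes. Matrix-bound signal should disappear, and higher laser power may uncover faint local labelling.
6. I will titrate afresh for every compartment and preparation. Less dissected tissue may need more substrate, while secretory compartments may need as little as 5 µM.

These amounts come from limited HRP imaging in a single tissue, and the gain in specificity has not been checked by mass spectrometry. Applying them to APEX2 relies on shared chemistry. An enclosed, target-rich space such as a mitochondrion may tolerate the standard recipe, and the reasoning does not cover TurboID, which makes no radicals. I will book proteomics once I have imaged my final conditions.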